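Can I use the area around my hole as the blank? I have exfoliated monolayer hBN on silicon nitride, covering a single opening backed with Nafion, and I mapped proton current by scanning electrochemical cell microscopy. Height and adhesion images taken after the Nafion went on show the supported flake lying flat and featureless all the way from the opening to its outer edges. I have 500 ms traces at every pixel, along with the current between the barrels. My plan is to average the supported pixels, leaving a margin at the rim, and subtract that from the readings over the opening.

Yes, go ahead. Supported crystal can be a poor blank when a wrinkle runs across it to a polymer-backed hole. Protons may then pass through the sheet and follow the cavity underneath, which probably holds water, giving real current above solid nitride. Your images show no wrinkles anywhere on the support. They were also taken after coating, which is when new ones can form, and they cover the surroundings of your only opening. That route is absent from your sample.

Take the mean of the last 100 ms of each trace, once the current has settled. Use the current between the barrels to confirm that the meniscus wetted the supported and suspended areas alike. Then average the supported pixels, keeping your margin wide enough that the meniscus never touches the rim, because strained rims can be active.

For each pixel over the opening, net current equals settled current minus that supported mean. Quote the standard deviation of the supported pixels as your noise. You should expect the blank to sit at the instrument's noise floor.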